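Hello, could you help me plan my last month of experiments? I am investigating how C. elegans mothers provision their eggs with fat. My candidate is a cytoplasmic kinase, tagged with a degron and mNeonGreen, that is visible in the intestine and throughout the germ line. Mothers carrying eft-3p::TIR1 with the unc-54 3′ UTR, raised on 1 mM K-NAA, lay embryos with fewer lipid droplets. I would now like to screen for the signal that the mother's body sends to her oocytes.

Postpone the screen, because your driver can also strongly deplete germline protein, and the oocytes may simply lack their own kinase. Labs report mixed results and the evidence is thin, so test your strain.

First, image identically treated germ cells. Calculate the fraction remaining as (test − background)/(reference − background), using tagged worms without TIR1 as reference and untagged driver worms as background.

Next, compare droplets after germline-only (sun-1p::TIR1) and intestinal (ges-1p::TIR1) depletion, measuring germline kinase in both.

Start screening if somatic depletion reduces droplets while germline kinase is preserved.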